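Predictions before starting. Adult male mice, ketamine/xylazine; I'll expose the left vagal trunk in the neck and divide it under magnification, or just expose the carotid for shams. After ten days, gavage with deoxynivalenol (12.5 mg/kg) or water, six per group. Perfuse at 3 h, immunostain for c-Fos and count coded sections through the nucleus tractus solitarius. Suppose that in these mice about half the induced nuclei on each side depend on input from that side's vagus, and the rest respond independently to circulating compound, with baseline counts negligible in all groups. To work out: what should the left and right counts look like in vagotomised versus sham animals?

The cut is on the left only, so the right vagus remains intact and each side of the nucleus tractus solitarius needs its own count. The prediction also depends on that cut being complete, because spared fibres would keep carrying gut signals and pull the left count back towards the sham value.

How likely is that here? Incomplete section is a real concern below the diaphragm, where the vagus divides into fine branches around the oesophagus. In the neck it is a single distinct trunk beside the carotid, and I will be dividing it under magnification, where I can see the two ends separate. Hiding the effect would require much of that trunk to survive in several mice, which is implausible. Ten days is also far too short for severed fibres to regrow to the gut and restore signalling. I can treat the left input as lost.

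Let the count on each side in toxin-treated shams be 100, as an arbitrary unit. About 50 of those nuclei depend on that side's vagus and about 50 respond to circulating compound. Shams should therefore be symmetrical, at roughly 100 on the left and 100 on the right. Vagotomised mice given deoxynivalenol lose the vagal share on the left but keep everything on the right, giving roughly 50 on the left and 100 on the right. Water-treated mice should be near zero on both sides after either operation.

The left-to-right ratio should thus fall from about 1 in shams to about 0.5 after vagotomy. Pooling the sides would give 150 against 200, a drop of only 25%, so the within-mouse ratio is the more sensitive readout with six per group. I expect a left count about half that of shams and an unchanged right count, with the remaining left-sided c-Fos reflecting the response to circulating compound.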